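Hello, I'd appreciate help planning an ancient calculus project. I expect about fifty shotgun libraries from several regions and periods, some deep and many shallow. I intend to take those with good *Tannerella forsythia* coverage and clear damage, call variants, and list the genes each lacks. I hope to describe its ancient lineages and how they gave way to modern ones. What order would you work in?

I would put species identification first, because other Tannerella can supply both the coverage and the damage. Watch especially for *Candidatus* T. abscondita, a distinct species present in calculus across continents. Its assembled genomes have neither prtH nor forsylisin, while *T. forsythia* carries both in ancient and modern material. What has been called an ancient, virulence-poor lineage could be this species, though the shared samples behind that suggestion amount only to anecdote.

1. Assemble the libraries de novo and bin the contigs into genomes. Cluster these with references covering the genus at 95% average nucleotide identity, and build a phylogeny. You want clusters that agree with clades and are unrelated to completeness or contamination. Don't trust a cluster whose only member is a poor genome.

2. Give the most care to checking all fifty individually, since shallow libraries may yield no genome and deep ones can hide a second species. Map each to *T. forsythia* by itself. Repeat with *Ca.* T. abscondita and *T. serpentiformis*-group genomes competing in one index. Record where reads go and how often they mismatch, excluding damage.

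3. If a large share goes to a relative and matches it better, pick references from a collection containing oral metagenome-assembled genomes. Map competitively to every species cluster, mark mixed samples, and keep a SNP alignment for each species. How completely this repairs the assignments has yet to be shown, so inspect the remaining mismatches.

4. Map short reads to each apparently missing gene. Assemblies can drop repetitive genes and KLIKK proteases, forsylisin included, while a positive hit can come from another species in that mouth. Look at GC content as well, since lost AT-rich DNA leaves gaps in both assemblies and alignments.

Use your original reference for libraries whose reads nearly all remain there with few mismatches. If many leave, or the assembled genomes cluster elsewhere, split the species before describing any lineage.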